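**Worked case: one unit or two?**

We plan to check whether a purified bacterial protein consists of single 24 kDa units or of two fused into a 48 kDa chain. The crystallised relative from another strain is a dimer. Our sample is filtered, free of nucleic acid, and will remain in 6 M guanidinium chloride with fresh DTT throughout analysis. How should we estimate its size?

Nucleic acid could confuse an ultraviolet trace, but this sample contains none.

The convenient method, size exclusion, would infer mass from migration alone. That fails when differences in shape or association offset differences in mass, bringing unlike particles to one position. Among native proteins, a hexamer can thus imitate the crystallographic tetramer, and one strain-specific cysteine can decide which assembly forms.

This requires folded structures or associated chains, and the solvent removes both. Guanidine unfolds and separates the subunits, while DTT breaks disulfides. What remains are random coils whose size follows their length, so two separate units cannot pose as one fused chain.

Use a size-exclusion column equilibrated in the same solvent. Calibrate it with reduced, denatured standards spanning roughly 12–70 kDa, plot log mass against elution volume, and read off whether the chain is nearer 24 or 48 kDa.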